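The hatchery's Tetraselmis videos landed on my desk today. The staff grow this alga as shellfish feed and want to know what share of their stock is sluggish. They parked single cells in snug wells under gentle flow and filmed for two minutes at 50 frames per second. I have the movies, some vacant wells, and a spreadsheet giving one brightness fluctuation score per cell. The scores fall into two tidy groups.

These wells are so snug that the flagella must be meeting the walls. Trapped bacteria can alternate between lively motion and long lulls, and one score per movie would hide that. A capable cell caught mostly in a lull would join the sluggish group, however often the hatchery repeated the assay. I don't know whether Tetraselmis behaves this way, so I need each cell's history.

I'll extract mean intensity per well, slide a 5-second window along it, and compute M(t) = SD(window)/SD(vacant well). I'll also request dead and nonmotile controls under identical flow, since bacterial reference values won't calibrate algae. I won't use them to discard cells, which could remove much of the group I'm counting.

Next I'll pool the windows, giving every cell equal weight. If I see two modes, I'll fit two Gaussians and take the crossing of their weighted densities as my threshold. Failing that, I'll report a continuous distribution.

The deciding check is to plot individual traces. If cells keep to one level, the spreadsheet will do. If they visit both, the groups partly reflect passing states. I'll then measure each cell's lull durations and q, its fraction of windows under the threshold. Above 0.9 will mean persistently sluggish, below 0.1 persistently lively, and anything else switching. Those limits are untested, so I'll vary them and the window length.

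Two minutes might be too short. I'll rerun everything on shortened clips, and if the sluggish fraction is still falling at full length, I'll call it an upper bound and ask for longer movies. For uncertainty I'll resample cultures and cells, because overlapping windows aren't independent.

The hatchery will get three fractions with the filming time, mean q as time spent sluggish, and the number of persistently sluggish cells indistinguishable from nonmotile controls. Comparing with the spreadsheet estimate will gauge its bias. Any statement about swimming speed in their tanks will need unconfined tracking.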